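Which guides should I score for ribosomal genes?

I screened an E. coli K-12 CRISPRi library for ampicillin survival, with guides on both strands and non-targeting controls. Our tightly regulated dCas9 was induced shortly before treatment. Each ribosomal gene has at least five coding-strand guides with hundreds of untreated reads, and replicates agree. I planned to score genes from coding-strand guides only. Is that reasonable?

Your ribosomal genes still have five or more well-counted strong guides in the untreated sample, so yes. Template-strand guides become necessary as mild alleles when constitutive dCas9 eliminates the strong ones before stress begins. Your brief induction avoided that loss.

Average the coding-strand log2(treated/untreated) frequency ratios for each gene, subtract the non-targeting mean, and divide by the non-targeting standard deviation. Test against those controls with Mann-Whitney and correct for multiple testing. Leave template-strand guides out of both the averages and the null, since they may retain some activity.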